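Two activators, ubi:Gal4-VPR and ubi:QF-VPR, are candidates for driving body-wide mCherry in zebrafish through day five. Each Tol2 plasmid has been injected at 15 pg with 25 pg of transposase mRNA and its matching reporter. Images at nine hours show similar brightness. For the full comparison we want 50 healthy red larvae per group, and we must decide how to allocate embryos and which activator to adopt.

Most people would start with familiar Gal4 and inject extra embryos to cover losses. Here that fails, because this Gal4-VPR dose should kill essentially the whole group by day five, while most QF-VPR embryos should tolerate theirs. Early brightness does not reveal this difference, which points to the Gal4 DNA-binding domain.

QF-VPR will therefore be our default. Since the ranking comes chiefly from one laboratory, we will titrate both plasmids at 1, 3, 7.5 and 15 pg, always with transposase. Each condition will contain roughly 100 embryos spanning three clutches, including controls given transposase alone or with a frameshifted driver. We will tally normal, deformed and dead animals daily through day five and measure survivors' brightness.

Allocation will be 50 divided by the share of injected embryos ending healthy and red, plus a margin. If Gal4-VPR's share approaches zero, we will change the design, because its few survivors probably express weakly and would bias the comparison. Both groups will then receive the same much lower dose or the same inducible promoter.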